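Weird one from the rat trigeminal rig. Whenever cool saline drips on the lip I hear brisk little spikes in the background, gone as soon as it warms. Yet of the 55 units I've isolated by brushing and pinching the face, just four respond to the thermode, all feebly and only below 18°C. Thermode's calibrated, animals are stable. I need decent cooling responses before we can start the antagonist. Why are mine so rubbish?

Your search is probably selecting the wrong cells. Brushing and pinching finds mechanoreceptors and nociceptors, some of which fire feebly in strong cold, just like your four. Sensitive cooling receptors mostly ignore touch, so you pass them by. They are very likely the brisk little spikes you hear in the background.

Search with cold instead. Hold the lip at 32 to 35°C, advance in 5 to 10 µm steps where you hear that activity, and apply saline at 20 to 25°C every so often, rewarming between tries. Lower the spike threshold and listen for ongoing firing that stops with warming and rebounds with cooling. If the spikes won't separate, try a finer, higher impedance electrode. Map each field with a small cooled metal tip, since it may be a spot only a millimeter or two across, then center the thermode there and test touch last.

The quickest check is to put the thermode on the spot where the drip works and step from 32 to 22°C while recording the background. A burst that warming silences supports the search explanation. If only the drip works, suspect poor contact on the curved, furry lip, which calibration won't reveal. Clip the fur, add a film of gel and measure with a fine thermocouple at the skin. Also try a drip at skin temperature, which should do little unless the spikes are responses to touch or wetting.

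For the antagonist, use 10 to 20 second cooling steps about three minutes apart, and get three stable responses before giving vehicle or drug. Measure the onset burst and sustained firing separately, and avoid ice-cold searching, which can depress later responses. Keep the lip warm between trials, because exposed skin under anesthesia may already be cool enough to adapt these cells. If single units remain too hard to hold, multiunit cooling activity will do for a first test of the drug.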